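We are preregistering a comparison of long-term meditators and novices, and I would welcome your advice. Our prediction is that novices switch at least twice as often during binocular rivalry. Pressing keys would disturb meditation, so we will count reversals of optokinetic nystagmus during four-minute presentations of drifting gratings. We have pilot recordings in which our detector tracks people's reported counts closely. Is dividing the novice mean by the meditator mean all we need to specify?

A real twofold effect could fail that test. Detectors like yours tend to credit slow switchers with extra reversals and shortchange fast ones, even when the counts correlate highly. For illustration, catching 80% of switches and adding two false ones per minute turns true rates of 6 and 12 into 6.8 and 11.6, a ratio of about 1.7.

Register an additional session with reported rivalry and physical replay, spanning the range of speeds in both groups. Fit a line predicting detected rate from reference rate. Its slope h estimates the share caught, and its intercept f estimates false events per minute. Verify these through replay and event matching, and inspect the misses before assuming that short percepts are responsible.

With shared errors, your ratio is (novice mean − f)/(meditator mean − f). If coefficients, blinking or tracking differ, first convert each mean with its own (mean − f)/h, because the raw ratio could then be too large as well.

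Resample observers through the whole calculation and report both ratios. The model rests on little evidence, so test it on held-out recordings and acknowledge that meditating without responding may change the coefficients.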